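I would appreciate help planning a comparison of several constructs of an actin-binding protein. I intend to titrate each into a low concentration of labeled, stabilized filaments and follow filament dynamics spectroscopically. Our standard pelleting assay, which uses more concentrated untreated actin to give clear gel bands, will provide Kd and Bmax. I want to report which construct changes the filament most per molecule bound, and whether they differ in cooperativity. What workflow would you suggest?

Determine each construct's occupancy by cosedimentation under the conditions of your spectroscopy. Constants from a more convenient mixture sometimes predict it wrongly. A twofold overestimate halves the apparent effect per molecule and, at low occupancy, roughly halves fitted cooperativity, so a binding error can pass for a difference in function.

1. Prepare binding samples with the spectroscopic actin concentration, label, stabilizer, buffer and temperature. This matters most. The reason for the mismatch is unknown, so match all of them.
2. Raise the volume to keep pellets measurable. For example, 200 µl at 1 µM contains as much actin as 40 µl at 5 µM.
3. Include every construct over its whole functional titration. Agreement for one does not vouch for its relatives.
4. Spin, quantify the pellets, and calculate moles of construct bound per mole of actin.
5. Plot the spectroscopic response against that ratio. Compare constructs at equal occupancy, and fit cooperativity on the same axis.
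6. Superimpose the curves predicted from your standard assay. Wherever they miss the measurements, recalculate any effects per molecule that relied on them. Plateaus you observe directly remain valid.

The established example is human cardiac myosin-binding protein C on rabbit skeletal actin at pH 8.0. Its C0–C1 fragment binds dilute, labeled, stabilized filaments at about half the predicted level, while C0–C2 follows prediction over the range in which its effect saturates. Whether other proteins do this is open, and step 6 will tell you about yours. Don't borrow that factor of two or assume it applies to your weakest binder. Nor should you count on a ligand-depletion correction, since neglecting depletion in the original fit errs in the opposite direction.

Keep extrapolation only for constructs and ranges where your overlay agrees, and report measured occupancy everywhere else.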